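Infecting immunodeficient mice is meant to test whether a Borrelia mutant's weakness depends on adaptive immunity. At the usual dose, mutant and parent can reach equal numbers, probably because both near a ceiling, although a smaller dose exposes a large defect.

Reporter assays of bacterial sensor kinases mislead in a similar way. A severely impaired variant retains enough activity for the whole cellular response, and so passes as normal however many replicates are run. Each test asks too little to reveal the impairment.

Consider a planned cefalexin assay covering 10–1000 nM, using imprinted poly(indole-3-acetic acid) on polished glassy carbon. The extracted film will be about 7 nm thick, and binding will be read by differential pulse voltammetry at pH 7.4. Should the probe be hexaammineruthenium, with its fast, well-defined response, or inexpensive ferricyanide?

The assay must detect an impairment, which a lenient test will hide. Bound drug acts as the mutation, and peak current as the bacterial burden or reporter. A probe needing little access will keep its current, so binding will be underestimated.

Ferricyanide is the right choice, because the extracted film still limits its reaction. Both probes are blocked before extraction, but hexaammineruthenium afterwards reacts almost freely, probably through longer-range electron transfer or lack of repulsion by carboxylates. Use 10 mM ferricyanide and verify that extraction leaves the peak clearly below bare. After 30 minutes of probe-free incubation, plot fractional decrease against log concentration for imprinted and non-imprinted films.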